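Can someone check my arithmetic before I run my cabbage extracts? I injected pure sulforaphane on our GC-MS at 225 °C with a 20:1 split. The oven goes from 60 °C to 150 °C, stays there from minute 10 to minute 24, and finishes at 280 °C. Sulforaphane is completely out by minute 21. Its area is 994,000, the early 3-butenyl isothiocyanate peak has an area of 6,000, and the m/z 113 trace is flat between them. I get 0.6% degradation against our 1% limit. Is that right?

The usual calculation compares the two sharp peaks, and its weakness is that it misses any breakdown inside the column. That matters when a continuing ramp carries sulforaphane well above 150 °C before it elutes. The 3-butenyl isothiocyanate formed along the way then spreads into a broad hump ahead of sulforaphane, outside both integration windows.

Your sulforaphane, however, is out three minutes before the oven leaves 150 °C. It never experiences the final ramp, and your flat m/z 113 trace agrees with that. The ordinary calculation therefore applies:

Degradation = 100 × 6,000 / (6,000 + 994,000) = 0.6%.

That passes, and it is about what you would expect from your inlet settings alone. You have no reason to cool anything or alter the program.

Go ahead and calibrate over the range you expect in the cabbage extracts, using an internal standard such as 2,6-dimethylphenyl isothiocyanate. Report the results as free sulforaphane. Full-scan quantitation runs out at around 25 µg/mL, so take any trace-level extracts to LC-MS/MS.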